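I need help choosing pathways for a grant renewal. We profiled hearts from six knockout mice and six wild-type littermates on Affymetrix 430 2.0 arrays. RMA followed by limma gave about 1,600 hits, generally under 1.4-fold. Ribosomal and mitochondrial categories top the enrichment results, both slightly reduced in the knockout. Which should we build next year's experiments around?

Hold off choosing, because both categories are rich in abundant transcripts. RMA can leave an intensity-dependent bias, and a slight dip among bright probe sets could generate both enrichments and most of your list.

Start by plotting knockout-minus-wild-type log2 means against average expression, highlighting those categories. If they merely follow a bend shared by unrelated genes, correct the matrix:

1. Exclude control probe sets. Rank the rest within each chip and eliminate those with the largest rank variance across all twelve, in four equal cuts with fresh ranks each time, leaving 5,000.
2. Average each probe set's middle six values to obtain r.
3. For each chip's values x, fit lowess with span 0.25 to x − r versus (x + r)/2, using only those 5,000 so that real regulation is protected.
4. Subtract the interpolated curve from every probe set, checking the fit at the bright end.

Once the plots are level, rerun limma and the enrichment, and build the proposal on pathways that persist. Simply adding a fold-change filter falls short, since the artifacts' small p-values would still make the FDR optimistic.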